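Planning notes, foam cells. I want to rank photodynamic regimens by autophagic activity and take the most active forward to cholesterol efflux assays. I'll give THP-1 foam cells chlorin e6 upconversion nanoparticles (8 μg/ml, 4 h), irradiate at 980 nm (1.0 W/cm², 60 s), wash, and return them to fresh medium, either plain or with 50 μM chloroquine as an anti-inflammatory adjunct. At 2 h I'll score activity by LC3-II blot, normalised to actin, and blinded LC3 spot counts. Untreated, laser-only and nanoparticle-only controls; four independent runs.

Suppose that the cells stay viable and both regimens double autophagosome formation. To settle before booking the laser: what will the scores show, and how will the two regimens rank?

Both scores measure how many autophagosomes are present at 2 h, which depends on removal as well as formation. That would matter little if the regimens cleared them equally, but only one contains chloroquine. Whatever my reason for adding it, 50 μM is a standard dose for blocking lysosomal degradation, and 2 h is long enough for LC3-II to accumulate.

In plain medium, autophagosomes will form twice as fast and continue to be degraded, so the scores should rise moderately, up to roughly twofold if the clearance rate constant is unchanged. With chloroquine, they will form equally fast but pile up. None of my controls contains chloroquine, so none would expose this.

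The error would carry into the efflux assays. Autophagy helps release cholesterol by delivering lipid droplets to lysosomal acid lipase, which chloroquine impairs by raising lysosomal pH.

I should run each regimen with and without saturating bafilomycin, add a chloroquine-only control, and rank by the increase that bafilomycin produces. That increase should be clear in plain medium and small with chloroquine.

As planned, both regimens will score above the controls, and the chloroquine regimen will rank first on both blot and spot counts. That ranking is misleading, because formation is tied and completed autophagy is higher without chloroquine. The plain-medium regimen is the one to take forward.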